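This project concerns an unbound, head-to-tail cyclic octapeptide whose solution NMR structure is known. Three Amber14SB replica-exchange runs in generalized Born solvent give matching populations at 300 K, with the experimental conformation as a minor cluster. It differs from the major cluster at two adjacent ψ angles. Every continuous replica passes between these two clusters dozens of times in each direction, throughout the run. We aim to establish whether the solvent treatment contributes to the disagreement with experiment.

Agreement among repeats is misleading when a ring cannot accomplish the coupled ψ flips needed to leave a basin. The sign is that the distinguishing angles never switch, or switch in only one direction. Here those very angles switch reversibly throughout every replica, and the major cluster still dominates. We will therefore treat its population as the model's equilibrium preference and proceed to the solvent comparison with the existing temperature range.

We will retain Amber14SB and run three simulations in explicit water, adding replicas to maintain exchange. Protonation states will stay fixed. After excluding the first 10% of each run, we will assign the 300 K frames using the same cluster definitions and estimate uncertainty by block averaging. Transition counts will accompany the new populations.

For each solvent, we will calculate ΔG = −RT ln(p₁/p₂), where p₁ is the population of the NMR-like cluster and p₂ is that of its competitor. A decrease beyond the uncertainty in explicit water will support a solvent contribution. Otherwise, we will examine the peptide force field next.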